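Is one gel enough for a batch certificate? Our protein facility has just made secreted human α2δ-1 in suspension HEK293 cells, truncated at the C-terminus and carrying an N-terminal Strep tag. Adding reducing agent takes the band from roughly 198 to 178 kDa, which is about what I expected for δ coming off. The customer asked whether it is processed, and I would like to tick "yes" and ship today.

**Best answer**

Write "probably mostly uncleaved, testing pending". Such constructs can show that very drop with δ still in the chain, so neither its direction nor its size settles anything.

Probe reduced and unreduced lanes with anti-δ, since your Strep tag follows the big band regardless. Strong signal remaining up there after reduction indicates uncleaved material, while freed δ runs around 25 kDa. Also compare intact masses before and after DTT. Tick "yes" only if the main species loses both its δ signal and roughly 11 kDa plus glycan.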